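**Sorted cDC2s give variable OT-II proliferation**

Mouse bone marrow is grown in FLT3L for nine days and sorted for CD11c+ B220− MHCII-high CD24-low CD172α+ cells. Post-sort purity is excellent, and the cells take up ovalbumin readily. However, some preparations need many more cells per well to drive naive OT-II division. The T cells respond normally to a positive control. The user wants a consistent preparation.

**Likely cause.** The gate includes CD115+ CX3CR1+ DC-lineage precursors, sometimes amounting to half its events or more. These account for much of the uptake while contributing little priming, so equal cell counts can deliver unequal numbers of functional cDC2s. Reanalysis with the original markers cannot reveal this.

**Remedy.** Collect only cells lacking both CD115 and CX3CR1.

1. Supplement the panel with those two markers, CD83 and a viability dye. Use cold buffers throughout, as surface CD115 is unstable.
2. Draw the usual gates on live singlets, then display CD115 against CX3CR1 with fluorescence-minus-one thresholds.
3. Take the double negatives as cDC2s, and retain the double positives for comparison.
4. Where maturity matters, subdivide the cDC2s into CD83− immature and CD83+ mature cells. Both prime CD4 cells well, but mature cells are much better with CD8 cells.
5. Log subset percentages for every batch and treatment. Typical values have not been widely confirmed, so establish a local baseline.

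**Verification.** Load the culture with ovalbumin at 100 µg/mL for 30 minutes, then wash and sort. Set up a dilution series of each fraction with 25,000 naive OT-II cells per well for three to five days. Check viability, because precursor death may be part of the weak response. Separately, compare fluorescent ovalbumin uptake after one hour at 37°C and 4°C. A successful cDC2 preparation primes strongly, takes up modest amounts and forms clusters with dendrites overnight. Do not reject it for being dimmer than before.

**Fixes to avoid.** Selecting CD83− or CD86-low cells alone concentrates precursors. Requiring Zbtb46 or high MHCII retains them. Monocyte exclusion is also unreliable, because they descend from common DC progenitors and pre-cDCs.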